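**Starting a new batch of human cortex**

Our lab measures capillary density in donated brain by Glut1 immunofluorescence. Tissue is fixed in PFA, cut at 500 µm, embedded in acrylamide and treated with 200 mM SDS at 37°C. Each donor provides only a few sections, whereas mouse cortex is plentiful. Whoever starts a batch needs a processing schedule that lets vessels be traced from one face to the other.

1. Prepare sections from three mice exactly like the donor tissue, since only matched preparation makes them useful substitutes.
2. Clear for one, two or three days, without waiting for transparency. Expect the best labeling at one to two days. By three it usually extends less deeply, probably from epitope damage, while surfaces still look fine.
3. Wash, then limit staining to 18–24 hours, because long incubations hide penetration differences.
4. Acquire complete stacks at fixed settings so that intensities are comparable.
5. Mask the vessels in each plane and subtract the outside mean from the inside mean to remove background.
6. Adopt the duration with the greatest half-maximum depth that also preserves brightness. Epitope loss reduces antibody depletion, so depth alone can flatter damaged tissue.
7. Verify specificity and central labeling in one fully stained human section. Findings are inconsistent across labs, so this check is required.
8. Repeat for new antibodies or long-fixed donors, because these timings have narrow support and may not transfer.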